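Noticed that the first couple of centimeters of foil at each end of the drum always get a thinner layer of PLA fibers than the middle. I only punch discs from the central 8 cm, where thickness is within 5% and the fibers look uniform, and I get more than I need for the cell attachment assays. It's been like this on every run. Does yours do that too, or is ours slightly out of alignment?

That's normal for drum collectors, and it doesn't suggest misalignment. The jet deposits most heavily opposite the needle and tapers off to either side, so the ends get less fiber even with a traversing needle. An alignment problem would usually make one end noticeably thinner than the other or shift the thick band off center.

Within 5% across 8 cm is good uniformity, and you already get more discs than you need, so I'd leave the setup alone and keep punching from the middle. The thin ends make handy scrap for practicing mounting or testing stains.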